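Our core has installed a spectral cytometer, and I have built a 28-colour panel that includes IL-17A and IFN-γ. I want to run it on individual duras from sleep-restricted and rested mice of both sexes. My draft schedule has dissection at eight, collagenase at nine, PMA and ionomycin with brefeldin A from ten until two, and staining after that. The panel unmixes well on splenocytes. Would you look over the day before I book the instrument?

Swap your two incubations, so that the duras are still whole when they meet PMA and ionomycin. Stimulating them after dissociation reportedly gives markedly worse viability. A spectral instrument needs surviving cells just as any other does: a 10% frequency has a counting error of about three percentage points with 100 cells, against one with 900.

At nine, submerge the intact membranes in RPMI, 10% serum and 10 mM HEPES, with PMA at 20 ng/mL, ionomycin at 1 µg/mL and your usual brefeldin A. Hold them at 37°C in 5% CO₂.

At one, transfer each to 1 mL RPMI, 2% serum and 10 mM HEPES, with collagenase D at 2.5 mg/mL and DNase I at 125 µg/mL, still at 37°C.

At half past one, vortex, pipette, filter and wash twice, then begin staining.

Book a short pilot too, because this advice traces to one laboratory and was never quantified. Run both schedules on matched duras, checking viability, absolute live CD4+ numbers and cytokine signal over whole tissue given only brefeldin A.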